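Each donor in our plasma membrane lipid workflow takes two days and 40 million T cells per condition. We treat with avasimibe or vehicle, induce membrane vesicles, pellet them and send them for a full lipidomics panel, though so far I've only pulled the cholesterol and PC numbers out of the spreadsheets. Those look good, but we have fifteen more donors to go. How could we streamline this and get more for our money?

Start with the spreadsheets you have already paid for, and pull out hexosylceramide and ceramide. In activated T cells, avasimibe can also suppress glucosylceramide synthase, so your membranes may differ in more than cholesterol. A hexosylceramide to ceramide ratio consistently below each donor's vehicle value would suggest this. If so, compare pactimibe (another esterification inhibitor) and eliglustat (a selective synthase inhibitor) in a few donors before crediting esterification.

Express each lipid class as mol% and compare within each donor, including sphingomyelin and phospholipid saturation, which affect how accessible cholesterol is. Check cholesteryl esters, triglycerides and cardiolipin too, since droplet or mitochondrial contamination could distort your result.

If sphingolipids are unchanged and only cholesterol and PC matter, get a quote for a targeted run, or use Amplex Red without esterase and an enzymatic PC kit, validated against a few samples with lipidomics data. Freeze spare pellets at -80 °C for later profiling. If other lipids change, keep the panel and negotiate a batch price, with each donor's pair in the same run.

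On the next donor, compare 10, 20 and 40 million cells and adopt the smallest input that preserves both the cholesterol to PC and hexosylceramide to ceramide ratios, with signals well above blanks. Processing three or four donors together will probably save the most time, and cryopreserved cells make that easier once you have checked that they respond similarly.

Finally, use the variation in your paired differences to check whether you need all fifteen. If you mainly need confirmation, consider flow cytometry with fluorescent ALOD4 for most donors. It takes about 100,000 cells per stain but measures accessible cholesterol rather than total, so keep vesicle lipidomics on a subset.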